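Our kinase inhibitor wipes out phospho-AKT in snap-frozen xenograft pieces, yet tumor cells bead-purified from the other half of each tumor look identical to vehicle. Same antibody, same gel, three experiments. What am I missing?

The inhibitor is probably washing out during purification. AKT phosphorylation can rebound within minutes of removing a reversible drug, so the frozen half is your better measure of what happened in the mouse.

1. To prevent washout, keep inhibitor in every digestion, wash and bead buffer, at a concentration that fully suppresses phospho-AKT in culture, often around ten times the cellular IC50.

2. Dissociation may also reset signaling in both groups, through enzymes, serum and detachment. Suspect this if vehicle cells differ markedly from vehicle tissue. Digest briefly without serum, then keep everything cold.

3. Less likely, the bulk signal comes mainly from drug-sensitive stroma. Staining promptly fixed sections for phospho-AKT and a human-specific marker will show which cells respond.

For a quick test, split one treated and one vehicle tumor three ways: snap-frozen, purified normally and purified with drug throughout. Blot phospho-AKT and total AKT. Restored suppression supports washout, but if the vehicle cells also lose signal, the added drug is sufficient by itself, so that preparation can't prove inhibition in vivo.

For that claim, rely on the sections, or disaggregate fresh tumor directly into formaldehyde for phospho-flow, gating on human cells. Keep the interval from last dose to harvest constant.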